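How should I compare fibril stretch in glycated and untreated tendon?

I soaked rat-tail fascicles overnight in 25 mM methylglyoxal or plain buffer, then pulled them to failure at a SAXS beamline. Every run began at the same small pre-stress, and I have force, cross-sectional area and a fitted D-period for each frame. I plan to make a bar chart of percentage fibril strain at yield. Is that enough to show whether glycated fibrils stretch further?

Best answer: Before drawing that chart, compare the groups' periods at pre-stress, D₀. Methylglyoxal can shorten D₀ by 1–2 nm, and a native fibril gains only a little over 2 nm on its way to yield. A treated fibril can therefore show a much larger (D − D₀)/D₀ while yielding at exactly the same period as a control. Plotting D − D₀ carries the same offset.

If the shift is negligible beside your control extension, your chart is fine. Otherwise, plot stress against absolute D for every fascicle and read D at a consistent yield point, such as a 0.2% tissue strain offset. Check that the peak has not split there.

Taking Δ as treated minus control, report each term of Δextension = ΔD_yield − ΔD₀ with a confidence interval, allowing for batch. Only a convincingly positive ΔD_yield shows that glycated fibrils reach a longer period. Give stiffness as the maximum slope of smoothed fibril stress against D, in MPa/nm, and keep the percentages as supporting information.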